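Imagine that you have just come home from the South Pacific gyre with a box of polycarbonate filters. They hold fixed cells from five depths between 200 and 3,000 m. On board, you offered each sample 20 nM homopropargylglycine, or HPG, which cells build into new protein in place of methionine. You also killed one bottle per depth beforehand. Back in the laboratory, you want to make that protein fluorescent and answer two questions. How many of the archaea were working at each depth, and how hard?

Click the bare filter with picolyl azide, embed afterwards, and do your imaging on glass. These cells contain very little label, so those three decisions largely determine how many you see.

Begin by cutting wedges, remembering the killed bottles. Your CARD-FISH training will tell you to reach for agarose. Wait, because clicking through agarose gives you about twice the background, possibly from trapped dye.

Put each wedge into 300 µl of freshly made copper click mixture with 5–10 µM Alexa Fluor 488 picolyl azide. Leave it for 30 minutes in the dark at room temperature. Why picolyl? It holds copper right where the reaction happens. With the standard azide you should expect to overlook about half your active cells, and adding more won't rescue them.

Wash three times in roughly 20 ml of ultrapure water and dry for 10 minutes at 37 °C. Now you may embed in 0.1% low-melting agarose, permeabilise and hybridise your archaeal probe. Rehearse this on spare material, watching for lost cells and lost signal, since the full sequence has not been validated.

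Then set the wedge, cells downwards, on a slide with a thin film of 3% gelatine. Once it is dry, peel. You leave about two thirds of the background behind and should keep most cells. Verify that against your starting counts, and look at the peeled filter too, as fragments can flatter the total.

At the microscope, try two seconds, check for saturation and then keep the exposure fixed. Record at least 800 DAPI cells per replicate. An active cell shows both DAPI and HPG, above a threshold that leaves under 2% of killed cells positive. The share of archaea passing that test answers your first question. For the second, multiply mean grey value by signal area and divide by incubation hours. Below 2,000 m, treat your percentages as probable underestimates.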